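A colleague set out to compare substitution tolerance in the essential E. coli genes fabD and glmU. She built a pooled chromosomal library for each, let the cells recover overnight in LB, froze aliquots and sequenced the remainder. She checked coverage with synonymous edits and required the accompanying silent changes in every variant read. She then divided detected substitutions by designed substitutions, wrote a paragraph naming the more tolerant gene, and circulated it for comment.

The coverage check and read filter are sound, but the sample is too early to support the ranking. Nonfunctional variants can survive recovery in the pool, and they need not clear equally fast for fabD and glmU. The apparent winner may simply shed them more slowly. Giving both libraries the same recovery time does not cancel this bias.

She should expand the aliquots overnight, take a baseline, and passage each in triplicate at OD600 no higher than 0.5, carrying about 1,000 edited cells per variant. Samples at 5, 10 and 15 generations, sequenced to similar depth per variant, will show how the fraction of edits under about ten reads changes. She should recalculate tolerance at a single time when both curves are nearly flat. Fifteen generations is only a provisional target, and she must continue if either is climbing.

The revision should state how far each estimate fell and flag survivors whose frequencies are dropping steeply, since these may be impaired or still on their way out. Any persisting catalytic substitution needs individual reconstruction.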